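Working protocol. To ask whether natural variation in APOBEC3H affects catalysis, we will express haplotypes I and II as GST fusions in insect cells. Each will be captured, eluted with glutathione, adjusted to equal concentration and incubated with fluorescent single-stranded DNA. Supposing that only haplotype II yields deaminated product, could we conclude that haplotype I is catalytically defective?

Comments. This design assumes that identical processing affects two samples equally. When one tolerates the processing less well, a difference in durability passes for a difference in function.

Your haplotype I fusion is reported to be capable of losing all detectable activity on elution, by an unknown mechanism. Equal concentrations won't correct for that, so the comparison could be biased against it. Indeed, at equal amounts of working enzyme, the two haplotypes have similar activities. An inactive eluate would be no evidence of a catalytic defect, so compare them while still bound.

1. Capture, wash and assay both on one day, omitting elution.
2. Match enzyme amounts on a stained gel.
3. Combine 18 µL of fresh 50% slurry with 2 µL of 1 µM substrate, and keep suspended for two hours at 37°C.
4. Compare the fractions deaminated, with E56A catalytic mutant beads as the blank.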